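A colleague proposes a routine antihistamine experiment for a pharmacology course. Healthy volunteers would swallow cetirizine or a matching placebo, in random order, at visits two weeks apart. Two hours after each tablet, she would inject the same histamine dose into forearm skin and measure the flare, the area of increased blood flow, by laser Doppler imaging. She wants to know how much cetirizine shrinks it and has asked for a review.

Most people would start by comparing each volunteer's two flare areas, and that is the right analysis here.

A reviewer has reason to hesitate when a pretreatment is injected into the site that will later be challenged. In healthy human forearms, for instance, 1 mg intradermal furosemide gives about twice the flare of injected saline, although the skin neither itches nor swells. That extra area can be misread as a stronger response to the challenge. Not all labs get the same result, which is why people using such a design should image their own pretreatment alone against saline.

Her volunteers, however, swallow the pretreatment. No needle or concentrated solution enters the test site before histamine, so there is no earlier injection flare to separate out. The only injection is identical at both visits.

She should apply the same area threshold rule throughout, subtract placebo from cetirizine within each person, and report the mean difference with its confidence interval. The plan can go ahead as written.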